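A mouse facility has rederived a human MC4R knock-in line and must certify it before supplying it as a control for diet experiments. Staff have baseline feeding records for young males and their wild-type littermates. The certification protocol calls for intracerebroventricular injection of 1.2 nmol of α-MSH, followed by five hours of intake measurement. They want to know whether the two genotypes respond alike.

A quick pass at 1.2 nmol could certify an insensitive receptor as normal. The reason follows from how responses saturate.

Let x be the dose divided by the wild-type half-maximal dose. In a simple model, wild-type mice give a fraction x/(x + 1) of the maximum response. Mice needing k times more agonist give x/(x + k). Subtraction yields the observable gap:

gap = (k − 1)x / [(x + 1)(x + k)].

Its derivative is zero at x = √k, where the gap peaks. For an illustrative k of 9, the responses there are 75% and 25%. At fifty times that dose, they are about 99% and 94%, a difference easily lost in feeding variability.

Because k is unknown, choose a dose near the lowest that reliably works in littermates. Add a fivefold higher dose of the same ligand, where recovery distinguishes poor sensitivity from inability to respond. For α-MSH, begin with 40 and 200 pmol alongside vehicle, and test the genotype-by-dose interaction. Those amounts are not firmly established, so verify them with a wild-type titration.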